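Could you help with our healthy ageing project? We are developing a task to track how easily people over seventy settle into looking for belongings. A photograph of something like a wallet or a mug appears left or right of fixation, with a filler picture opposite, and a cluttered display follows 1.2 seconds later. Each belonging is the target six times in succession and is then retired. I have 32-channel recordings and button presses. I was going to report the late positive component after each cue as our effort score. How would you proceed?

I would hold off on that name until you have seen the scalp map. Pictures of objects tend to produce a largely negative waveform, ending in a frontocentral slow wave that weakens as the picture repeats. Voltage therefore goes up. Scored as a late positive component (LPC), this would suggest that your volunteers try harder just as the task gets easier.

1. Re-reference to the mastoid average, baseline to the 200 ms before the cue, and combine target sides. If you add a shape condition, analyse it apart, because opposite trends can cancel.

2. Identify the wave with all six presentations averaged together. Inspect Fz, Cz and Pz individually and map 475–700 ms. Keep the LPC label for a centroparietal positivity. Treat a sustained frontocentral negativity as a negative slow wave. This decision sets the direction of your conclusion.

3. For the slow wave, extract signed mean Cz voltage over 475–700 ms per person and presentation. Positive peaks misrepresent a sustained negativity, and rectifying discards its sign.

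4. Give the novelty-related N2 (200–250 ms, Cz) and familiarity-related N400 (350–450 ms, sites from the collapsed map) their own scores.

5. Run a Greenhouse–Geisser-corrected ANOVA on presentation, keeping the first two distinct. Calculate the later average minus the first, and read a positive value as a reduced slow wave. If its pattern and map mirror the N400's, familiarity may explain it.

6. Compare with performance and contralateral delay activity, which should shrink. Use contralateral minus ipsilateral voltage at PO7/8 and P7/8 over 300–1000 ms. Leave out 200–300 ms, where the N2pc grows after first exposure. Do not count on the frontal P170 to demonstrate long-term storage, as it may not change.

The evidence behind this is limited, and the wave is not a pure effort measure. Steps 2 and 6 will show how well the account fits your age group.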